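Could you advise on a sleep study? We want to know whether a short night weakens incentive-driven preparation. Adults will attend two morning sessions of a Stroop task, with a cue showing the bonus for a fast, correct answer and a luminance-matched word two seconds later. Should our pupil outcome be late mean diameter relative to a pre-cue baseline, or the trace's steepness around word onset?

Your schedule lets people postpone their effort, and your instrument trails behind it. Whenever a lagging quantity is driven only briefly, its rate can differ considerably before its level does.

Participants appear to mobilise just before an expected word, which is probably why diameter can miss a reward effect that slope shows clearly. You could find almost no bonus effect even after normal sleep, leaving nothing for the short night to reduce, and wrongly conclude that sleep is irrelevant.

Choose steepness. For each person, session and bonus, fit a straight line to the averaged, cleaned trace from about 700 ms before the word to 300 ms after. Cognitive responses to the word take roughly 400 ms, so those last samples still mainly reflect preparation. Settle the start using all conditions combined, then test whether the bonus effect on slope shrinks after the short night.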